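Routine heating or cold storage can take away a fragile property while leaving a sample outwardly sound. Spores of microsporidia, parasites of nematode worms, may come out of the freezer able to infect the standard host but not a barely susceptible species. Storage probably weakens them, through freezing or age. The robust control passes, and a weak positive becomes a negative.

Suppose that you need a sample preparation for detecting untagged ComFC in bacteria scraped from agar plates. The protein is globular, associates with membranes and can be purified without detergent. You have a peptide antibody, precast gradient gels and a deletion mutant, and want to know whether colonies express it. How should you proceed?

Any default temperature step puts the faintest signals at greatest risk. Here the default is boiling, native ComFC is the marginal infection, and the loading control is the easy host. You could wrongly record colonies as not expressing it. Freshness alone won't protect you, since this loss occurs just before loading.

Boiling in SDS can erase ComFC's band despite its small size and solubility. Evidence is sparse, so compare treatments at the outset.

1. Sonicate both strains on ice with protease inhibitors.
2. Add reducing Laemmli buffer and split the extracts.
3. Keep one set at room temperature for 10–15 minutes, and heat the other at 95 °C for five.
4. Blot equal amounts together, and adopt the treatment with the strongest band missing from the mutant.
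5. If both are blank, try an unboiled membrane fraction before reporting "not detected".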